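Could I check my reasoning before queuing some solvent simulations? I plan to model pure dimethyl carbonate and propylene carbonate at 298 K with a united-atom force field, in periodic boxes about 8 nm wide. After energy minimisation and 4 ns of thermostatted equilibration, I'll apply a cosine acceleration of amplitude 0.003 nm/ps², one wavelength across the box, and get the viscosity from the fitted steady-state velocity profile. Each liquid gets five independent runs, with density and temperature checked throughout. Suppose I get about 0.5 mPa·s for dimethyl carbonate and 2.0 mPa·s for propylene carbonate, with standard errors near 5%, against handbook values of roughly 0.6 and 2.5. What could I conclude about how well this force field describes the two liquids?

The handbook values describe essentially zero shear, whereas your liquids are driven hard, so I would first ask whether shear thinning could produce the shortfall. It would lower both viscosities, and it needn't cancel in their ratio because the molecules relax at different rates.

The peak shear rate is the acceleration times the density, divided by the viscosity and the wavenumber, which is about 0.79 per nm here. That gives roughly 8 × 10⁹ per second for dimethyl carbonate and 2 × 10⁹ for propylene carbonate. Taking rough reorientation times of a few picoseconds and a few tens of picoseconds respectively, the product of shear rate and relaxation time is about 0.02 to 0.1. Losing a fifth of the viscosity would generally need that product to approach one, so I would expect thinning of a few percent at most. Peak flow speeds are only about 10 and 3 m/s, and the modest viscous heating should be easily handled by the thermostat.

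The other difference is that you measure at a finite wavelength, which also tends to lower the apparent viscosity. But 8 nm spans roughly fifteen molecular diameters, so this too is probably a matter of a few percent. It could trim the discrepancy, but is unlikely to erase it.

Provided the densities come out right, you could conclude that the force field gives reasonable but somewhat low viscosities at 298 K, by about 17% for dimethyl carbonate and 20% for propylene carbonate. Those gaps are around four to five standard errors, so they are probably real, although the difference between them is not resolved. The model also captures the contrast between the liquids, with a ratio of 4.0 against about 4.2. Slightly fast dynamics are plausible for a united-atom model, whose smoother molecules experience less friction. Thermodynamic properties and electrolyte behaviour would need their own validation, but I would queue these runs as planned.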